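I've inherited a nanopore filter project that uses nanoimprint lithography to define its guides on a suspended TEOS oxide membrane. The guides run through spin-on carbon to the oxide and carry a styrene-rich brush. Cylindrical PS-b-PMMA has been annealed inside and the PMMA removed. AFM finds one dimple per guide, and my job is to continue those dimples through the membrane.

AFM can't tell me what lies under a dimple. However the guides were printed, this brush may leave carbon preferring PS and TEOS preferring PMMA. The floor would then claim its own PMMA layer, stacking the attached PS into a plug tens of nanometers thick. A brush-length descum would stall there.

I'll measure the residue in this geometry by cross-sectional TEM, divide by the in-hole oxygen rate, and add overetch. Once I know the mask can survive that directional etch, I'll run it and then open the oxide.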